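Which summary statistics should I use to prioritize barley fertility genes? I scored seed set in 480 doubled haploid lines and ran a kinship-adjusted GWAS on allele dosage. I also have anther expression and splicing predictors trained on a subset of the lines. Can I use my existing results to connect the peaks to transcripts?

The standard route feeds additive statistics to S-PrediXcan and colocalization, and its weakness is that it dilutes recessive effects by expecting heterozygotes to be intermediate. In populations with such effects, recessive statistics can be the better input, even with dosage-trained predictors.

Your doubled haploids have no heterozygotes, though. With only two genotype classes, additive and recessive codings make the same comparison, so recoding gains nothing. Use your existing unthresholded results, align the alleles, test both expression and splicing, and keep the Bonferroni-significant genes that colocalize with PP.H4 above 0.8.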